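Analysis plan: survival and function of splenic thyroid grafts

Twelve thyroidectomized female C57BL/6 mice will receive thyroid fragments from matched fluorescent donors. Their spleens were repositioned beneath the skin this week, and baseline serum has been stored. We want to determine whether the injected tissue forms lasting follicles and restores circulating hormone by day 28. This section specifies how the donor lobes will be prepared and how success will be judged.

Fragment width is the main variable to control, and our target is 0.7 mm. Finer mincing would shorten the oxygen path, but fragments near 0.2 mm are liable to vanish within a month. Grafts here wait only about two days for a blood supply, which probably makes preserving follicles and capillaries the higher priority.

Each lobe will be divided roughly into thirds and trimmed. Each mouse will receive 1.5 mg in 75–100 µL of 0.75% hyaluronic acid by 20G needle. Operators must not cut pieces down to match the 0.6 mm bore, as the tissue compresses in passage. Bleeding in pilot animals will trigger a change to 0.5 mm and 23G.

On day 28 we will measure T3 and T4 and count follicles every 50–75 µm through the spleen, recording any necrosis. Success requires normal hormone levels and follicles with colloid and intact epithelium.

Because support for this size is limited and other groups report mixed results, we will assess the first recipients before grafting the remainder.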